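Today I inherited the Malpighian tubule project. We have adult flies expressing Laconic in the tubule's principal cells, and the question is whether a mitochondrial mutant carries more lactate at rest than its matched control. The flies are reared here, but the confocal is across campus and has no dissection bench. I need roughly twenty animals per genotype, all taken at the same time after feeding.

My first instinct is to carry living tubules across campus, but they would spend unequal times changing their metabolism in a dish. I may not need them alive. In fly brains, Laconic retains relative genotype differences after brief cold fixation, perhaps because its conformation is held in place.

That evidence is narrow and does not cover tubules, so validation comes first. I will bathe fresh tubules in 40 mM lactate or PBS alone, then fix, transport and image them like real samples. Lactate must lower YFP/CFP. The shift and scatter will tell me whether twenty animals are enough. Without a shift, I will have to arrange live imaging.

If it works, I will dissect in PBS with short, equal delays, fix in ice-cold 4% paraformaldehyde for 40 minutes, rinse and mount everything in one medium. I will excite near 458 nm and unmix the background, which matters in autofluorescent tubules. Each fly contributes one ratio per segment. A lower mutant ratio would indicate more lactate, without giving a concentration.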